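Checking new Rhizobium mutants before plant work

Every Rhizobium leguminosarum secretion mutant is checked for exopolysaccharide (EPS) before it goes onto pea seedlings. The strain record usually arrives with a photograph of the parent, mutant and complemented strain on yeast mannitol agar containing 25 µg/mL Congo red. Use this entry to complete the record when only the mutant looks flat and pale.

1. Leave the EPS field blank initially. Congo red can inhibit envelope mutants, and complementation also repairs that sensitivity.
2. Plate triplicate dilution series with and without dye, because heavy growth conceals killing.
3. Divide each strain's viable count on dye by its count without. A ratio below the parent's indicates sensitivity.
4. Stain separately with calcofluor white and trypan blue for independent evidence. Require comparable growth and a poorly stained EPS-negative control.
5. If survival drops but both stains look normal, enter "Congo red sensitive; no detectable EPS defect." If both are weaker, record reduced EPS.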